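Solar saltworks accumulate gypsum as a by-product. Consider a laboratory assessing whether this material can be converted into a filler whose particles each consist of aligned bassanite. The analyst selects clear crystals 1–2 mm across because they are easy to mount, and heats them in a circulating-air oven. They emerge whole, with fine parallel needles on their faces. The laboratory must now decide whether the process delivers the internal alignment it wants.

The decisive choice is particle size at the time of heating. A millimetre crystal can look ordered while its bulk becomes essentially random bassanite. The likely reason is that water gathers in cavities beyond the reach of circulating air, dissolves gypsum and deposits new crystals in arbitrary directions. Surface inspection would wrongly pass such pieces, while bulk diffraction could lead the analyst to reject a feedstock that works as a powder.

1. Grind unheated crystals through a 35 µm sieve, reserving some whole. Weigh both portions and heat them in open dishes at 130 °C for one hour.
2. Reweigh them and divide percentage loss by 15.7 to estimate conversion. A loss near 20.9% indicates soluble anhydrite, which quickly reverts to bassanite in air. Store both under dry nitrogen.
3. Spread the powder on carbon-coated TEM grids from absolute ethanol. Record diffraction promptly from several grains and positions, keeping below roughly 3,000 electrons/Å². Single-crystal spots from porous, originally single grains support inherited orientation, called topotaxy.
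4. Watch for beam damage. Disappearance of weak h0l spots with odd l indicates insoluble anhydrite. Index new rings, which may be CaO.
5. Rotate the whole pieces through 360° in 5° steps, using Mo-Kα radiation and an area detector, and calculate pole figures. Featureless figures indicate a random bulk.
6. Heat a fresh piece at 100 °C for 30 minutes and view it in transmitted light. Cavities and disordered fibres support crystallization from trapped water.
7. State the cell setting. Bassanite's c-axis should follow gypsum [101] in I2/a or I2/c, or [100] in C2/c. Proving this requires indexing the parent too.

Evidence for the size effect is limited, and the crossover is unknown. Before specifying a particle size, measure a thickness series of the saltworks gypsum by one technique. Test humid or sealed processing separately, since fine grains may behave differently there.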